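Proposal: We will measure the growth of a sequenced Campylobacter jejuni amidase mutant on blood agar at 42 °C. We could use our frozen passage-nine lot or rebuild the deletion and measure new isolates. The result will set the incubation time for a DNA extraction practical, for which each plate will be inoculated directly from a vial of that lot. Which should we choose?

Review: Measuring growth after repeated subculture can make a mutation seem milder than it is. This mutant can regain much of its growth and lose its longest chains in about five passages with no detectable suppressor, so the lot may well have adapted.

That misleads only when the result is taken as the original effect of the deletion. Here it will predict how other vials of the same lot grow, and they share whatever adaptation has occurred. New isolates would tell you about cells that the class will never use.

Take the first option. Plate a few vials exactly as for the practical, and schedule the harvest from their growth.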